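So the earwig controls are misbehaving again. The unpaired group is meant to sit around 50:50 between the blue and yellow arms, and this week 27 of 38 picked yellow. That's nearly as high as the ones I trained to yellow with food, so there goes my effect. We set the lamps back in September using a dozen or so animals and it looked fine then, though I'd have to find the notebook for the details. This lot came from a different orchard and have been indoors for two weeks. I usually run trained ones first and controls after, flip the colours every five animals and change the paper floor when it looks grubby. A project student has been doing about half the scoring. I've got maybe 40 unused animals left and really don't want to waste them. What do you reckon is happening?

I reckon September's lamp balance doesn't hold for this lot. A dozen animals could easily have hidden a yellow bias, and the orchard has changed. Chance is unlikely at 27 of 38. Next I'd suspect scent left by the trained earwigs, then scoring differences.

Before using fresh animals, check the lamps against your notebook and have both scorers rescore any videos blind. Look up what you balanced, too, since equal time in each arm needn't mean equal first choices. Then retest the used controls with new paper and wiped arms every time, randomising sides. If the bias vanishes, suspect trails. If it stays, adjust yellow's brightness until they split evenly, using the same scoring and trial length as your real test.

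Use your last 40 reciprocally, training 20 to yellow and 20 to blue, interleaved and scored blind on fresh paper. A difference between them shows learning even without a 50:50 baseline, though those numbers will only detect a large effect.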